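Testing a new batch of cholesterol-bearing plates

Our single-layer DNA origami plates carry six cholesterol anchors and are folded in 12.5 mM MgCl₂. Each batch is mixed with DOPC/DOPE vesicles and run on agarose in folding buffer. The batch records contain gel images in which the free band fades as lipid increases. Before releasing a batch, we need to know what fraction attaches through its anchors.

Counting all that fading as anchoring can overestimate it, because magnesium itself bridges DNA to lipid headgroups. Extra NaCl is unreliable, since it disperses in the wells while running-buffer magnesium enters.

1. Wash the plates five times with 400 µL of 50 mM HEPES, 500 mM NaCl, pH 7.6, in a prerinsed 100 kDa filter (1,500 × g, about two minutes each). Dilution can leave millimolar magnesium.
2. Confirm folding by atomic force microscopy, because sodium must now stabilize the plates.
3. Prepare vesicles in that buffer to keep magnesium out.
4. Incubate 3 nM plates with 0, 10, 25, 50, 250 and 500 µM lipid for an hour. Include anchor-free plates at both extremes to reveal adsorption.
5. Cast and run 1.5% agarose in magnesium-free 0.5× TAE so bridging cannot resume. Use 65 V for 90 minutes in ice water.
6. Calculate the bound fraction as 1 − I/I₀, using free-band intensities with and without lipid.

Results vary between labs, so verify that anchor-free plates stay unshifted while anchored plates shift progressively.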